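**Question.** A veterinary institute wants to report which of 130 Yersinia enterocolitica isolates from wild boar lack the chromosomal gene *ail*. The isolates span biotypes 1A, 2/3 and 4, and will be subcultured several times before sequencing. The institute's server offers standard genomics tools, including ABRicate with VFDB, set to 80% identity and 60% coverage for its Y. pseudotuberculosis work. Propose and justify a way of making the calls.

**Model answer.** Loss of the virulence plasmid during subculture is the familiar concern, but it would not remove a chromosomal gene.

The harder issue is that a claim of absence might rest on a tool established for a different organism. Tests respond to particular features, and relatives without those features pass unnoticed. Endotoxin assays, for instance, reveal many bacterial contaminants in worm cultures but miss mycoplasma, which does not make the molecule they detect.

Here the required feature is 80% identity to a database entry. Boar isolates whose *ail* falls short would join the true non-carriers, and the animals' importance as a reservoir would be understated.

The installed screen can indeed miss every Y. enterocolitica carrier, probably for this reason, while detecting other virulence genes and Y. pseudotuberculosis *ail*. Neither success validates a negative. I would therefore annotate with Bakta and align candidates to a Y. enterocolitica reference, distinguishing *ail* from relatives such as *ompX*. A known biotype 4 carrier and a known non-carrier would go through identical steps, and the cutoffs should separate them. I would re-examine any isolate with *ystA* but no *ail*, and only then report absences, stating the methods, versions, thresholds and control results.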